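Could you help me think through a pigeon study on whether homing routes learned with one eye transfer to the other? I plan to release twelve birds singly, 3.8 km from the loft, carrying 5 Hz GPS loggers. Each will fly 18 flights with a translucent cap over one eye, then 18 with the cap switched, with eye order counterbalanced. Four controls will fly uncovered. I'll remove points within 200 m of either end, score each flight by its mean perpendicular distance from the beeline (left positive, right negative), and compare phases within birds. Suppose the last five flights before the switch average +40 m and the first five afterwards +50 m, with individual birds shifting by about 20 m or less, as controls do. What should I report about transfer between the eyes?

The obvious reading is that the routes transferred, since the average moved only 10 m and individual birds shifted no more than controls.

But that requires similar scores to mean similar paths, and a signed mean discards where along the journey each deviation happened. A bird flying 200 m left for the first half and 120 m right for the second scores +40 m. So does one flying right first and then left, although the tracks lie roughly 320 m apart for most of the way. Such differences are quite possible over 3.8 km, and neither controls nor counterbalancing can recover them.

Your GPS tracks can. For each post-switch flight, average the distance from each point to the nearest point on that bird's last five pre-switch tracks. Compare this with the spread among those five, with other birds' routes and with controls over the same flights. Examine the first switched flight and each switch direction separately.

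For now, report only that average sideways displacement changed little. These scores do not establish transfer.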